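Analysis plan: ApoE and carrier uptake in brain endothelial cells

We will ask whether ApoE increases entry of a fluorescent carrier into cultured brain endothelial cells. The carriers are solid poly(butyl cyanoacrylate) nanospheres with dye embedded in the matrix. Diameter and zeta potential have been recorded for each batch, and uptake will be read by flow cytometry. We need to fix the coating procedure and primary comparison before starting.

Most people would first precoat with polysorbate 80 and then adsorb ApoE, and that is the right choice here. The precoat becomes a hazard with electrostatic siRNA polyplexes, where it can abolish uptake despite ordinary size and charge and greater ApoE binding. Those complexes should receive ApoE directly. Our carriers are solid spheres that do not depend on polymer pairing with RNA, and precoating is well established for them.

We will therefore follow the standard procedure. Each batch will be divided into uncoated, polysorbate-only and polysorbate-plus-ApoE portions. We will repeat the size and charge measurements after coating and confirm binding by running washed pellets on SDS-PAGE beside an ApoE standard.

Cells will receive equal particle doses in equal volumes. The outcome will be median fluorescence of live single cells, after subtracting the untreated background and controlling for surface-bound signal. The primary comparison will be polysorbate plus ApoE against polysorbate alone, which isolates the protein's contribution. We will report that ratio with a confidence interval across independent batches.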